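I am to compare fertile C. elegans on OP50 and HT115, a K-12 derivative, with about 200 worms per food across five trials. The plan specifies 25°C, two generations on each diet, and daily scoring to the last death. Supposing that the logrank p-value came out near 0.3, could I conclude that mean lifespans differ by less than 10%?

That p-value would compress young and old worms into one figure. If only one component of a total responds, the others muffle it, and any that respond oppositely can erase it. The same can happen when dendritic cells are repeatedly depleted in inflamed mouse lungs: conventional cells fall, inflammatory ones rise, and the level total makes a working treatment look useless.

My components are early and late deaths. Diet at 25°C chiefly affects mortality before about day 10 of adulthood, after which the curves draw together or cross. I could get p = 0.3 with a true difference of 15%, and my claimed ceiling would be false.

So no, I can't derive a bound from logrank, or from a single hazard ratio. I'll record the generalized Wilcoxon test as primary now, because it stresses early deaths, and report both tests stratified by trial. I'll claim a difference under 10% only if the whole confidence interval for the difference in Kaplan-Meier means lies within 10% of the control mean in either direction.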